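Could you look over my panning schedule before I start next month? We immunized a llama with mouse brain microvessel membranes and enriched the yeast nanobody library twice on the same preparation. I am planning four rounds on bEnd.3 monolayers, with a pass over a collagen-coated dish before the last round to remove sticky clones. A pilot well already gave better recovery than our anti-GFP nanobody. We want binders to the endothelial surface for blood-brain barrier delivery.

Your immunogen can carry matrix, so matrix binders may outnumber surface binders. Monolayers deposit matrix too, so both beat anti-GFP, and one late collagen pass would probably miss most. Instead, decellularize bEnd.3 cultures without enzymes. In every round, starting with the first, rock the yeast on that matrix for two hours at 4°C, then transfer the unbound yeast to live cells. Calculate recovered over applied for each substrate, and pick clones once cell recovery is well above both matrix recovery and anti-GFP recovery. Evidence for the gain is limited, so check it against an unsubtracted aliquot.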